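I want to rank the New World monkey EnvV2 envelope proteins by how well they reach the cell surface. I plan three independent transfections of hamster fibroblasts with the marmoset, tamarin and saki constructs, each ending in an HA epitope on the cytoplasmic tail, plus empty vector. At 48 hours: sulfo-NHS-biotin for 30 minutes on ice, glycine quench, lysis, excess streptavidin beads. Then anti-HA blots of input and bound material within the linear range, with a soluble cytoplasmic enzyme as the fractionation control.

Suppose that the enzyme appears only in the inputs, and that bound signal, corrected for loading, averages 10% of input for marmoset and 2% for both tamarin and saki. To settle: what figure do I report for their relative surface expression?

Dividing bound signal by input cancels differences in transfection, total expression and HA detection, because each protein is compared with itself through the same epitope. The enzyme's absence from the bound material argues against labelling of leaky cells or carry-over of lysate.

What does not automatically cancel is biotinylation efficiency, since the orthologues may expose different numbers of lysines. However, the blot counts HA rather than biotin, and with excess beads a single accessible biotin can capture a molecule. To erase the difference, tamarin and saki proteins would both have to be captured five times less efficiently than marmoset. Closely related ectodomains of several hundred residues should share many reactive lysines, so a modest bias is plausible but a fivefold one is unlikely.

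The HA tag could also disturb folding or trafficking. It is small, however, and lies across the membrane from the folding ectodomain. It might affect a sorting signal in the tail, but would have to do so very differently among the orthologues to create this ranking. Nothing given suggests that.

The figure to report is therefore about fivefold greater surface expression for marmoset, normalised to total cell-associated envelope protein: 5:1:1, or 100%, 20% and 20% for marmoset, tamarin and saki, with the spread across the three transfections. Tamarin and saki are tied. The underlying 10%, 2% and 2% should be described as the fractions of HA-tagged protein recovered by surface biotinylation at 48 hours, since incomplete capture can leave them below the absolute surface fractions. The ratio describes how well each protein populates the surface, and also gives relative surface amounts if the inputs are similar.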